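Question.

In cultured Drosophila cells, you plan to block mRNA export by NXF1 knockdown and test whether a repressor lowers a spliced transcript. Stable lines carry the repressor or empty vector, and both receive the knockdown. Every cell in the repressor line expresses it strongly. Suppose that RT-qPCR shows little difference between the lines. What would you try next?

Model answer. Poor delivery is the usual suspect, but all the cells express the repressor.

The baseline, however, is far from untreated, and a control that generates the effect itself conceals it in the test. Buffer alone can burst washed red cells, for instance, while protein probably shields them, so subtracting buffer hides a protein's lytic activity. Here the knockdown might deplete the transcript in both lines, and genuine repression would be overlooked.

In budding yeast, blocked export can lead to nuclear exosome degradation of mature mRNA, which loss of Rrp6 relieves. That finding varies between labs and is only a lead for flies. Check empty-vector cells with and without knockdown. If the transcript plummets, deplete Rrp6 as well, and test for recovery and nuclear retention. Then repeat the comparison at a time when the blocked control still holds abundant spliced RNA.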